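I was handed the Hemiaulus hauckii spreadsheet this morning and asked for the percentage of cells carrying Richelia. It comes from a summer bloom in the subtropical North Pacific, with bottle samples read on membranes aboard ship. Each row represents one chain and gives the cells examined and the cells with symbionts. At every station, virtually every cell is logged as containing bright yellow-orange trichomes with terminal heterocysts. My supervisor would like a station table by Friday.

My first thought is whether the filters could have hidden anything. They can with this species: near 30°N its symbionts sometimes fluoresce only red, leaving plenty of hosts that look vacant. If I had rows like that, I would need live cells gently crushed on glass before I believed them.

But these rows show orange trichomes in virtually every host, at all stations. The symbionts were plainly visible, and there is no pool of apparently empty cells in which a missed population could change my percentage. The ordinary calculation will do.

For each station I will add up the positive cells and divide by the total examined. Neighbours in a chain share their history, so I will get intervals by resampling whole chains. Where every cell is positive, that would give a misleading interval of zero width, so I will give the numbers of cells and chains instead.

I will note the orange fluorescence in the caption and limit the claim to the stations sampled, since another population could look different.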